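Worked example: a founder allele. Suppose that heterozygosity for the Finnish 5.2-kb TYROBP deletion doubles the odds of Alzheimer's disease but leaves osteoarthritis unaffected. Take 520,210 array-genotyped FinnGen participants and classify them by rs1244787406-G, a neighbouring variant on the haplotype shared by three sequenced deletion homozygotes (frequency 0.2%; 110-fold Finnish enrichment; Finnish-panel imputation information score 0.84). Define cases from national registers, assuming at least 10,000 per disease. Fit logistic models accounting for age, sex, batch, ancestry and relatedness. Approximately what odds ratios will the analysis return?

Your regression responds to the imputed G allele, so what matters is how often that allele marks the deletion. Three homozygotes show that deletion chromosomes carry G, but not that every G chromosome carries the deletion. False carriers would dilute the effect: if 90% of your assigned carriers had the deletion, a true odds ratio of 2 would become roughly 1.9, and at 80% it would become 1.8. Half would have to be wrong to bring it down to 1.5.

That much mismatch seems unlikely. A very rare neighbouring allele with 110-fold Finnish enrichment is what you would expect from a single founder haplotype, and its frequency is of the order expected for this deletion. Long founder haplotypes also impute well from a matched panel. The information score of 0.84 does not mean that 16% of carriers are false. With calibrated dosages, it mainly costs precision, widening standard errors by roughly 9%. Missed carriers barely affect a comparison group of over half a million.

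Could homozygotes, who develop Nasu-Hakola disease with early dementia and bone cysts, supply the signal instead? An allele frequency of 0.2% predicts only about two of them, against roughly 2,100 heterozygotes. With no heterozygous effect, you would see about 40 carriers among 10,000 cases, whereas doubled odds gives nearly 80. Two people cannot fill that gap, and you can easily exclude them.

You should get an odds ratio close to 2 for Alzheimer's disease, perhaps slightly attenuated to 1.8 or 1.9, and close to 1 for osteoarthritis. With 10,000 cases each, rough 95% intervals would be 1.5 to 2.5 and 0.7 to 1.4, narrowing with more cases. The proxy should recover both supposed effects reasonably well.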